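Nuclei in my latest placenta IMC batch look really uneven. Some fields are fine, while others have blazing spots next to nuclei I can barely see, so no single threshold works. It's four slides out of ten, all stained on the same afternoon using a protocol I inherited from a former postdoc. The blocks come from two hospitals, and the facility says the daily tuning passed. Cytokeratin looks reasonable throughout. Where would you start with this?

I'd start with the intercalator step. Blazing spots beside faint nuclei suggest precipitate or patchy coverage, and good cytokeratin makes an instrument fault unlikely.

First, overlay iridium with histone H3, if you have it, and sort the slides by hospital and staining order.

1. Spots without H3, especially outside tissue, indicate deposits. Use a fresh intercalator aliquot, fully thawed and spun, at about 0.3 µM for 30 minutes. Cover generously in a humid chamber, then rinse in ultrapure water. Check the inherited protocol for stored dilutions or extra metal counterstains. If it includes silver nitrate, omit that, as it can form bright flakes with the intercalator.
2. Dim patches at edges, or on the last slides handled, suggest drying or poor dewaxing. Use fresh xylene and handle fewer slides at once.
3. If the bad slides share a hospital, suspect fixation, delays or block age. Ask about handling and optimize retrieval for those blocks.
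4. Bright, H3-positive clusters at villous surfaces are probably syncytial knots, which you can confirm on H&E and annotate separately.

Then restain one good and one bad block side by side with fresh reagents. If the bad one recovers, it was the staining.

For the existing data, mask deposits and replace thresholding with Mesmer or Cellpose, using H3 or locally normalized iridium. Exclude fields where you can't see nuclei by eye.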